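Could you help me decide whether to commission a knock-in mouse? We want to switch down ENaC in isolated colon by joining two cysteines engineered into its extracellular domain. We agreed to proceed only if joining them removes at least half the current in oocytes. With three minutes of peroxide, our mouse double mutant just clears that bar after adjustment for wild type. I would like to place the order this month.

Hold the order, because the true effect may fall below your threshold. Peroxide can cause substantial, DTT-resistant inhibition through either cysteine alone, which your adjustment would attribute to joining.

Record fresh oocytes expressing wild type, each single mutant and the double, applying 1 µM copper sulfate for roughly 40 seconds. This can produce the link without that damage, though it is established for only one pair. Check that all three controls keep their current, and that the double's inhibition withstands washing but lifts after a minute in 10 mM DTT. If so, judge your threshold against the copper result.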